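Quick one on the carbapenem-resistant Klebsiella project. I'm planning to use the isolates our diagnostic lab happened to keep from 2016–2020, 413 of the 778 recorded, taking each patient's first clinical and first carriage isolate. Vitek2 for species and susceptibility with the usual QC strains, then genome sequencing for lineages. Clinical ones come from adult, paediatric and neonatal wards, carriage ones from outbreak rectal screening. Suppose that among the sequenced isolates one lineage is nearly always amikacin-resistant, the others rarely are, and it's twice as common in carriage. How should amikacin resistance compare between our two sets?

The comparison is essentially a weighted average: resistance in each set depends on how much of that set belongs to the resistant lineage. The question is whether collection or handling could break that link.

Only 53% of recorded isolates were kept, and these may favour particular wards, specimens or outbreaks. Rectal screening during outbreaks may also enrich one clone. That could substantially distort hospital-wide estimates, but the lineage frequencies and their association with resistance are both stated for the sequenced isolates. Selection may explain why the sets differ without removing the difference between them.

Handling could matter if it acted differently on the two sets. Rectal screens commonly use selective agar, but this normally selects for beta-lactam resistance, and any co-selected lineage is already counted in the stated frequencies. Freezing, thawing and subculture can occasionally lose plasmids carrying aminoglycoside resistance. Erasing a twofold difference would require roughly half the resistant carriage isolates to lose resistance while clinical isolates kept it, which is implausible and contradicts the lineage being nearly always resistant. Likewise, saline, inoculum density and Vitek2 cards are common to both sets, so they might shift a few borderline calls but should not create a large bias by source.

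Amikacin resistance should therefore be higher in the carriage set, approaching twice the clinical proportion, with background resistance in other lineages pulling the ratio somewhat below two. As a rough illustration, if the lineage makes up 60% of carriage and 30% of clinical isolates, with 95% resistance within it and 5% elsewhere, the overall figures are 59% and 32%. The difference would reflect lineage composition in this collection, and comparing the sets within each lineage should make it largely disappear.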